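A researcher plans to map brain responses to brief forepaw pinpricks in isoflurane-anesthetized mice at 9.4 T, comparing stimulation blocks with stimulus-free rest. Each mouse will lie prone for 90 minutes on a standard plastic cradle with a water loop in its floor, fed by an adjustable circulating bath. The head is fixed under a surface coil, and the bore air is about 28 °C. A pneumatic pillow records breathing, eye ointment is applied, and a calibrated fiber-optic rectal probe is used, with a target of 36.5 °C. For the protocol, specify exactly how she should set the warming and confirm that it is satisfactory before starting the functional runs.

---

An anesthetized mouse will lose heat in 28 °C air, so the usual approach is to raise the bath until the rectal probe reads 36.5 °C. The fiber-optic probe should be free of radiofrequency interference, and a loop beneath the body is unlikely to disturb a head surface coil much. But the probe reports only core temperature, and I need to consider the skin through which the heat enters.

The mouse lies prone, with its belly and paws against the only heat source. If the rest of the body is uncovered, that floor may have to run well above core temperature. Skin heat nociceptors begin responding in the low forties Celsius, and prolonged contact can sensitize them. The warmer could then become a continuous stimulus, contaminating the supposed rest periods and changing the pinprick response, while the rectal reading looks perfect. Anesthesia would hide withdrawal without abolishing the sensory input. The warm bore makes this less likely, but I cannot exclude it, and the bath setting will not reveal it because heat loss along the tubing is unknown.

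I would therefore set the warming by the contact surface. Before loading the mouse, she should let the loop equilibrate in the bore, measure the warmest spot on the floor with the fiber-optic probe, and adjust the bath to give about 37 to 38 °C. She should record the bath setting that gives 39 °C and treat it as a conservative ceiling. If the core runs low, she should cover the body with insulation instead of exceeding that limit, keeping the forepaws off the heated area.

Functional runs can start once rectal temperature has held at 36.5 ± 0.5 °C for ten minutes with steady breathing, and a second MR-compatible sensor between belly and floor reads no more than 39 °C. Both readings should hold throughout scanning.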